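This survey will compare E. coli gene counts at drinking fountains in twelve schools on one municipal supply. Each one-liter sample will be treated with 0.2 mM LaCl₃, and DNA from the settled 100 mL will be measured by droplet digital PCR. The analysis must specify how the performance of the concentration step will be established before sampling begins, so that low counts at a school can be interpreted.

The obvious first step would be a spiked control in autoclaved tap water. We will not rely on one, because capture above 60% in that water can coexist with no enrichment in untreated water. Digital PCR cannot make up for cells discarded with the supernatant.

We will instead spike non-autoclaved fountain water with about 10⁶ CFU of E. coli per liter. Duplicate liters will receive either lanthanum alone or 20 mM sodium bicarbonate followed by lanthanum. After mixing for 20 minutes and settling for one hour, the upper 900 mL and the homogenized lower 100 mL will be assayed separately. The outcome will be 100 times the floc concentration, divided by that quantity plus 900 times the supernatant concentration.

Bicarbonate can raise this share to roughly 80% or more, although some tap water gives good E. coli capture without it. Shares are less predictable at low counts and do not measure absolute recovery, so we will not use them as correction factors.

We will omit bicarbonate if capture without it exceeds 60%, adopt it if it clearly raises capture from near 10%, and change concentration methods if neither supports the required detection limit.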